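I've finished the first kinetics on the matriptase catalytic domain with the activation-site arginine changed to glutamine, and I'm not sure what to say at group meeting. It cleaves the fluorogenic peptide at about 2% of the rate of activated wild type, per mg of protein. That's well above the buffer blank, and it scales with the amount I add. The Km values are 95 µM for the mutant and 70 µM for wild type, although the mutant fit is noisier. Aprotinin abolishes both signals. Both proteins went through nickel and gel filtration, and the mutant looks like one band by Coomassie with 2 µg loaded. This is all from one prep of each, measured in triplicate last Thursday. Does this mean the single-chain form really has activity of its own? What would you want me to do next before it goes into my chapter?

Possibly, since matriptase zymogen has some intrinsic activity, but 2% contamination with active enzyme would also explain everything, including the similar Km. That is only 40 ng in your lane, probably hidden under the main band. At group meeting, say "this prep has 2% activity, source not yet established."

Before writing it up, I would do the following.

1. Make two independent preps on columns that have never seen wild type, since carryover is the likeliest contaminant.

2. Purify a version also lacking the catalytic serine. Remaining activity indicates contaminating protease.

3. Label with a biotinylated active-site probe and blot a reducing gel that resolves both forms, alongside 2% wild type. Aprotinin-sensitive labelling of the single chain supports your claim, whereas labelling only the cleaved form indicates carryover or clipping.

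4. Assay fresh, then weekly during storage. Urokinase can apparently cut its own mutated activation site even at 4 °C, though matriptase may not. If activity rises, store new preps in 10 mM benzamidine, removing it by gel filtration just before assaying.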